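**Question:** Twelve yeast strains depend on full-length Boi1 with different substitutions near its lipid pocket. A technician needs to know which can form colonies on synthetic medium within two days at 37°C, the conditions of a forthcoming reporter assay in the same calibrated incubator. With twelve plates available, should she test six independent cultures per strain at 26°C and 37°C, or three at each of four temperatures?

**Model answer:** Sampling only extremes can hide a failure between them, because harsher conditions sometimes bring compensating changes. Indeed, Boi1 pocket mutants can grow at 37°C despite failing at 35°C, possibly helped by a heat-driven increase in PI(4,5)P2.

This causes an error when growth at the extremes is used to claim function throughout the range. The technician makes no such claim. She needs colonies at 37°C, and a strain that forms them qualifies even if it would fail two degrees lower.

She should choose the first design, spotting all twelve strains beside wild type, with 26°C as the viability control, and keep those that grow consistently at 37°C.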